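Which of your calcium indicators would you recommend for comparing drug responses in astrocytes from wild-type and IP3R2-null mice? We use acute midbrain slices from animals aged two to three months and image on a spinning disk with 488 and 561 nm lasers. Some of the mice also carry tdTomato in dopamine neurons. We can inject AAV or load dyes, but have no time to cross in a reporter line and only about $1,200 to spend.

I'd use AAV5-GfaABC1D-cyto-GCaMP6f, which suits your 488 nm laser and separates well from tdTomato. A ready-made Addgene aliquot should fit your budget. Inject 300 to 500 nL per side at about 5 × 10^12 vg/mL, wait three weeks, and image at 2 Hz, using one lot for both genotypes.

There are two good alternatives:

1. Choose lck-GCaMP6f if fine processes are your priority, though it is dimmer.
2. Use Cal-520 AM (5 to 10 µM, 45 minutes) if you can't wait, accepting patchy, mostly somatic loading that isn't astrocyte-specific.

Analyze somata and processes separately, since knockouts retain some process activity, and add 0.5 to 1 µM TTX to limit indirect effects. Select cells by resting fluorescence so you don't overlook quiet knockouts. If you test norepinephrine in VTA, confirm that wild types respond first, as this varies between labs. Then compare response size and shape, since knockout somata may still give a low, sustained rise.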